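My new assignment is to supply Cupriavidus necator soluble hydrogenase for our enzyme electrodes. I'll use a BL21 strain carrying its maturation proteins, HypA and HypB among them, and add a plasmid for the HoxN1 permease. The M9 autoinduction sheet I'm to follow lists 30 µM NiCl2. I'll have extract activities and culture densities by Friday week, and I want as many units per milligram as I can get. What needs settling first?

First I must compare nickel doses in the finished strain: 0, 1, 25, 100 and 500 µM, each in three autoinduced cultures, scored for specific activity and final density. I expect 1 µM to be all it needs. HoxN1 gives two to three times the activity at that dose, but with it, 25–100 µM lowers activity substantially. The sheet's 30 µM falls in that range.

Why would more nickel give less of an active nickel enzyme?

That isn't known. Nickel might build up to toxic levels inside the cells, or slower growth might delay induction and maturation. Both are only possibilities. Nor can anyone say why results vary among labs. The regulatory hydrogenase, made with IPTG, benefits from up to 100 µM even with a permease, albeit with few repeats, but enzyme, medium and induction all change between those systems.

So I'll let my own curve decide. If it rises past 1 µM, I'll pick the lowest dose with full activity and tolerable growth. If it crests or flattens there, I'll change the sheet to 1 µM.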